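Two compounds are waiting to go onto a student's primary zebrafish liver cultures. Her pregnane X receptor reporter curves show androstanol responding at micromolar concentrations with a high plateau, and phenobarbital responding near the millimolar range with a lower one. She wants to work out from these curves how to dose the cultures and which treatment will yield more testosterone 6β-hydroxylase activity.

A curve's position largely reflects receptor sensitivity, while its height also depends heavily on the cell and readout. Write induction = A × C^n/(EC50^n + C^n), for concentration C, slope n and amplitude A. Sharing a receptor makes the midpoint, EC50, roughly transferable, but A must be remeasured. She should therefore bracket each reporter midpoint for 48 hours, taking phenobarbital to 3 mM with viability checks, and rank the hepatocyte plateaus. Limited evidence favors phenobarbital about twofold, although fish lack the constitutive androstane receptor. Hepatocytes may metabolize androstanol, which replenishing it would test.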